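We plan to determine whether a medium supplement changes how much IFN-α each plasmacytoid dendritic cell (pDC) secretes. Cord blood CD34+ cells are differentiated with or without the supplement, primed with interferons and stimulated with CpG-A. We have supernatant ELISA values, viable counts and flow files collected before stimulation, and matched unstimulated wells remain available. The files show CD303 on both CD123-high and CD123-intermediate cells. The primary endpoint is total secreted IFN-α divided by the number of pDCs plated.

In these cultures, CD123-intermediate cells can bind CD303 antibody without expressing CD303, probably through the Fc receptor CD64. This binding can survive routine blocking, and a fluorescence-minus-one control cannot show it because the antibody is absent. Including these cells multiplies our denominator by (high + intermediate)/high, so a shift in culture composition could masquerade as altered secretion.

We will therefore settle the denominator first. Spare cells from each arm will receive no block, routine block, purified human IgG, TruStain FcX, or IgG plus FcX. Cyanine tandem conjugates will also be tested with IgG plus monocyte blocker. We will start with 2.5 µL per blocker in 50 µL, titrate the IgG, and stain without washing after 15 minutes at room temperature.

We will adopt whichever condition best suppresses intermediate-cell staining while sparing CD123-high cells, probably a combination. The denominator will comprise live, lineage-negative, CD11c-negative, CD123-high cells retaining CD303, counted before CpG-A because activation can lower CD123. Evidence across protocols is limited, so persistent intermediate staining will prompt sorting and CLEC4C mRNA measurement.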